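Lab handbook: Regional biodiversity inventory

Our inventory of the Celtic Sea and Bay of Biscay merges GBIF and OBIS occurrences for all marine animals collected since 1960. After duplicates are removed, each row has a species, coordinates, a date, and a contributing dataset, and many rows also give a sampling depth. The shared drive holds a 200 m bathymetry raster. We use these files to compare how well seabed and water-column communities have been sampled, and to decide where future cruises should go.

Run two depth checks and give each its own line in your report. Simply deleting everything deeper than its pixel can cost about half of the rows with depths, mostly on the shelf, and could send a cruise to a gap that our own filter created.

1. Zone the region along the 500 m contour. Exclude rows reported below 500 m but positioned on the shallow side. This catches gross conflicts, usually a fraction of a percent, but cannot see mistakes inside a zone.

2. Give depthless rows a zone from their coordinates, and mark them. They may be half the inventory, and they still inform coverage and richness.

3. For the others, compute d = sampling depth − seafloor depth, with downward positive. Set a tolerance t from the stated depth accuracy. Assign planktonic for d < −t, benthic for |d| ≤ t, and below seafloor for d > t. The tolerance is needed because seabed samples lie on the boundary itself. Tally coastal rows lacking a pixel separately, since they were never tested.

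4. Process a random subset before planning around any loss. Other groups have had mixed results, so one half is only a starting estimate.

5. Withhold below-seafloor rows from the habitat comparison, but never erase them. Disagreement with a raster does not prove a row wrong.

6. Map those rows and break them down by source, station, decade, and depth zone, because one station can take its whole species list with it. Suspect grid resolution when d is small, and metadata when it is large or constant.

7. Repeat with different tolerances and record the counts. Recovery at wider settings is unproven, and coordinate uncertainty is often missing.

8. Trace familiar seabed taxa through the labels, which express only position. As few as one survivor in twenty may be benthic, so apparent neglect of the seabed may be exaggerated.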